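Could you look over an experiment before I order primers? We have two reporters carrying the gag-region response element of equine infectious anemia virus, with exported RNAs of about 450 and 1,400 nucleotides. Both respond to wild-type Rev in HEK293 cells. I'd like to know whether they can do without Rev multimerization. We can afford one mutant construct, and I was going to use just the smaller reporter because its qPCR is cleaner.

The usual choice is plain L95D, but it compromises nuclear localization together with multimerization. Even your small reporter would probably look dependent. Here is what I would do instead.

1. Spend your one construct on full-length L95D followed by an SV40 nuclear localization signal and then the stop codon. Find the residue by alignment. Its severe assembly defect suits your question. E109K localizes properly without help, but its remaining self-association could conceal a requirement.
2. Confirm nuclear entry by immunofluorescence, and check self-association with differently tagged copies when you can.
3. Keep both reporters, because dependence tends to grow with length. With the gag-region element, a few hundred nucleotides may be tolerant while a little over a thousand may not be. Neither result transfers to the other RNA.
4. Run several Rev doses with wild-type and no-Rev comparisons, measuring cytoplasmic, nuclear and total RNA.

The added signal restores localization incompletely, so don't overread a mild loss. If the smaller RNA stays active and the larger drops much further, that supports dependence of the larger. If both fail, suspect the construct first.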